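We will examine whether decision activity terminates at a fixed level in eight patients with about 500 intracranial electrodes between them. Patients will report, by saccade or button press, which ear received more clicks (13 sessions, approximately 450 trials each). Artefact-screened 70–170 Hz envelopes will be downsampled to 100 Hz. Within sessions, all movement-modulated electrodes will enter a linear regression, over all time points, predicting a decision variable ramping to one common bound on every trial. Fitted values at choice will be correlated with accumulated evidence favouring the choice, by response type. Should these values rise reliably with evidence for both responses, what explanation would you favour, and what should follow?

I start with what the regression is being asked to do. Its target has the same endpoint on every trial, so it is rewarded for removing differences at choice. If a fixed-level signal dominated these electrodes, the fitted endpoints should be roughly flat across evidence.

Could overfitting create a slope? Each session draws on one patient's electrodes, roughly 60 on average before selection, against about 450 trials with many time points each. Even allowing for autocorrelation, that leaves limited room to fit noise. More importantly, fitting noise would pull the endpoints towards the common bound, weakening the correlation. I don't see it producing a reliable positive slope for both response types, and held-out predictions would confirm that cheaply.

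I also wonder whether something correlated with evidence is leaking in, such as elapsed time, auditory drive or movement vigour. Finding the effect for both saccades and button presses makes an effector-specific explanation unlikely. Time and sound are shared, so they deserve a check, but they would have to account for essentially the whole slope in a readout trained to end at a constant value. I would include decision time and recent clicks as covariates, and repeat the analysis without auditory electrodes and slightly before the response, since clicks arriving after commitment could add some grading.

I would therefore favour graded decision activity: at choice, this population signal still reflects how much evidence supports the decision, rather than ending at one fixed level. It should follow that endpoints are higher on easier trials, that higher endpoints go with more accurate choices, and that individual contributing electrodes show the same grading without the regression. The signal could support confidence, which I would test next by collecting ratings. This conclusion applies to the recorded high-gamma activity, and leaves open a fixed threshold in a smaller or unsampled motor circuit.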